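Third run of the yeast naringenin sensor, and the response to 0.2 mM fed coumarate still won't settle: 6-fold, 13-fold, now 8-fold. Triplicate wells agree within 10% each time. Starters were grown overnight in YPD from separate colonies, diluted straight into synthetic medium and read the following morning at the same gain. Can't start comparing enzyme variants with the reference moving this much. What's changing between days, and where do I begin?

The likeliest variable is the state of your starters. Overnight YPD cultures can be anywhere around glucose exhaustion, so they lag differently in synthetic medium and reach different growth stages by morning. That changes both naringenin production and reporter accumulation. Colony differences come next, especially with plasmids, which YPD won't maintain without an appropriate antibiotic. Wells sharing a starter would reveal neither problem.

Begin with your existing data, comparing fed and unfed fluorescence per OD separately. If only the unfed value moves and it sits near background, a small, noisy denominator may explain most of the swing.

Then run one standardised comparison:

1. Grow three colonies separately overnight in the synthetic assay medium, with selection if needed.
2. Dilute to OD600 0.2 and regrow for four to six hours, then start all assays at 0.05. Alongside, run the same colonies by your YPD routine.
3. Give each culture solvent alone, 0.2 mM coumarate, or a mid-range naringenin dose. Use frozen single-use stocks protected from light, match the solvent, and include a reporter-free strain for autofluorescence.
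4. Read at a fixed elapsed time, ideally recording a time course this once to find where the response is steadiest.

If the colonies agree after the controlled preculture but scatter after YPD, the starters were responsible. If differences follow the colony under both routines, suspect copy number or clonal variation, and use one verified frozen clone or integrate the constructs. A steady naringenin response with a variable coumarate response puts the problem in conversion or the coumarate stock, while movement in both points to the sensor or growth.

Repeat on three days, and start on variants once the reference holds within about 15 to 20%. Put that reference on every plate and express each variant's background-subtracted signal relative to it, using at least three independent transformants. If it still wanders, use the sensor for shortlisting and rank the best by HPLC.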